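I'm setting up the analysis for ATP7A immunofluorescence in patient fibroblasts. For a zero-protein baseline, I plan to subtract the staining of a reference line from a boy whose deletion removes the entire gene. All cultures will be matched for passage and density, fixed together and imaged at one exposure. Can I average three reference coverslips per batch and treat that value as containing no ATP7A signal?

The usual objection is that background drifts between preparations, but you will measure it under matched conditions within each batch.

What caught my eye was the use of a dark sample to define absence. If a signal also depends on how its source is arranged, darkness can conceal plenty of material. Endogenous ATP7A shows up mainly when packed into the trans-Golgi network, so an unstained missense line may hold a normal amount in dispersed form. Such a line would need a Western blot before anyone called it a null.

But there must be some protein to disperse. ATP7A is X-linked, and your donor has lost the whole of his only copy, so his cells cannot make any. Their fluorescence really is background, and no blot is needed to establish that. Average the three coverslips, subtract that mean from the samples in the same batch, and use this line as your zero.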